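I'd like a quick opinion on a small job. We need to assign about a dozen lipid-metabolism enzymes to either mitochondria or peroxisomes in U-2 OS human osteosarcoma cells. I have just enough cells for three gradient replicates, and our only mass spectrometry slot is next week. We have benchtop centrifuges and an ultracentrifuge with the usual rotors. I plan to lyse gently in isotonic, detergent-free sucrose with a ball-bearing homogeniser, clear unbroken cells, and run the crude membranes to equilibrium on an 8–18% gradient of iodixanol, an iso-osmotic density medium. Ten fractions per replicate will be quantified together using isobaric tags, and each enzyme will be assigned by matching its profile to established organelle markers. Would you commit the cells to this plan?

Profile matching will only work if mitochondria and peroxisomes end up in different fractions, so I need to find where that could fail. Rupture could spill peroxisomal enzymes, but ball-bearing lysis in isotonic sucrose is about as kind as I can be. Isobaric tags compress ratios, but markers suffer this too, and well-separated peaks should remain distinguishable. Neither would stop me.

What about the density range? In isotonic sucrose, 8–18% iodixanol spans roughly 1.07–1.12 g/ml. From general knowledge of mammalian organelles, I put mitochondria at around 1.11–1.15 in this medium, and peroxisomes somewhat higher. Those are not measurements for U-2 OS, but they place both at or beyond the dense end. The gradient could resolve lighter membranes nicely while collecting the two organelles I care about in the same last fractions or pellet. Three replicates would just reproduce the overlap.

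I could extend the gradient, since iodixanol separates liver peroxisomes well. However, I don't know how large the density gap is in these cells, and I have no spare material to position ten fractions around it.

Sedimentation rate gives me another property to use. It scales with the square of particle radius, and mitochondria, even fragmented by homogenisation, are generally larger than peroxisomes. They should therefore peak in earlier pellets, though results differ between labs on how well pelleting separates this pair. The pellets will be mixed, but assignment needs only reproducibly different profiles, and a closely spaced series of spins spares me from guessing one correct cutoff. The centrifuges are already here, and the tagging scheme stays the same.

After clearing unbroken cells at 200 g, I would pellet successively at about 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 80,000 and 120,000 g, lengthening the spins from ten to about forty-five minutes. The final supernatant makes the tenth fraction. Because the cutoffs are untested, I would blot a little of the first replicate for TOM20 and PEX14 before processing the others, and adjust the spacing if needed.

I think overlap on the proposed gradient is likely, though not certain. I would keep the lysis and quantification, and commit the cells to differential centrifugation instead.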